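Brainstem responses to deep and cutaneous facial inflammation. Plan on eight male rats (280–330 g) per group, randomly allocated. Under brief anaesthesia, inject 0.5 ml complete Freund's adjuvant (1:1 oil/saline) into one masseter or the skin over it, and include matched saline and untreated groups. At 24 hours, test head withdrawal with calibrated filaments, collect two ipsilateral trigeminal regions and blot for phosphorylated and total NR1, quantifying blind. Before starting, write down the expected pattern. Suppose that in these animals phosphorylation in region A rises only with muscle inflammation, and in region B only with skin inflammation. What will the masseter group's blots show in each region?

Your prediction depends on the masseter injection inflaming muscle while sparing the skin, so the volume matters. A masseter in a rat this size weighs very roughly a gram, which makes 0.5 ml something like half the muscle's own volume. It is about ten times the 0.05 ml ordinarily used there.

A little leakage along the needle track would probably be too slight to activate a skin-specific response. This much oily emulsion, however, is likely to split the fascial planes and flow back into the subcutaneous space, and 24 hours of intense inflammation will extend the affected area further. Substantial involvement of the overlying skin is therefore the likely outcome. The same volume given at the skin site could also inflame the muscle underneath.

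Your controls would not reveal this. Saline matches the initial stretching, but it is absorbed and leaves no irritant depot. Filament testing presses on both tissues, so lower thresholds cannot tell you which is inflamed. Even if each brainstem region is perfectly selective, the masseter rats will be supplying both kinds of input.

As written, I would expect the masseter group to show a higher ratio of phosphorylated to total NR1 in both regions, relative to saline and untreated rats. Region A will respond to the inflamed muscle, and region B to the secondarily inflamed skin, perhaps less strongly. That could be misread as muscle input reaching both regions. Before starting, check whether 0.5 ml is a slip for 0.05 ml, and reduce it to about that volume in all injected groups, which also avoids needlessly severe swelling and difficulty feeding. Confirm confinement in a small pilot with dyed emulsion and histology of both tissues at 24 hours. With a confined injection, you should see a rise in A and no change in B.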